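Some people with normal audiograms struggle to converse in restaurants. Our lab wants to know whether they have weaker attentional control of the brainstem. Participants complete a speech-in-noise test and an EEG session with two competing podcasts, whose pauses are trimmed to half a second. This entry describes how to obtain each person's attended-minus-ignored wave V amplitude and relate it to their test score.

Zero the EEG during either speaker's long pauses before computing anyone's amplitude difference. Pauses evoke attention-dependent cortical responses that deconvolution turns into a slow shift beneath wave V. An uncorrected difference could thus correlate with listening ability for entirely cortical reasons.

1. Have everyone attend each segment once and ignore it once, in counterbalanced order. Otherwise the difference partly measures the material, even with speakers balanced.
2. Filter the continuous EEG with a causal, first-order, 30–2000 Hz Butterworth filter. Epoch and correct clock drift, since brainstem peaks require precise alignment.
3. Search each podcast separately for silences longer than 490 ms. Set the EEG to zero during all of them, whatever the other speaker is doing. Delete no samples, and use identical masked data for both conditions. Record the proportion zeroed, because unequal masking could create amplitude differences between people.
4. Model each podcast's auditory nerve firing, sum over characteristic frequencies, and resample to the EEG rate to approximate the brainstem's input.
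5. Estimate each condition's response as `IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, taking the sum and mean across trials. Here X and Y are the spectra of the regressor and masked EEG, and b is inverse EEG variance scaled to sum to one. Move the response later by the model's latency to restore physiological timing.
6. Inspect long negative lags before and after masking, since limited evidence makes the shift's size and direction uncertain. Conditions that separate slowly before zero are contaminated. Also average unmasked 1–20 Hz EEG at pause starts by condition, checking near 100 ms and after speech returns. If necessary, try the untested remedy of masking the onset response too.
7. Confirm task compliance from the enhanced cortical negativity near 100 ms.
8. With baselines matched, subtract the ignored 4–9 ms maximum from the attended one and correlate this with test scores. Evaluate nulls with Bayes factors, remembering that wave V may show no detectable attention effect.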